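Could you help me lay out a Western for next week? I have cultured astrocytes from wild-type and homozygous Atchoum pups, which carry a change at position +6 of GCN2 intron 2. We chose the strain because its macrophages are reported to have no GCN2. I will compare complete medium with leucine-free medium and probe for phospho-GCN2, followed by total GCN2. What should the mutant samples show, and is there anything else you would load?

Add astrocytes with a validated GCN2 deletion, and plan on seeing total GCN2 in both fed and starved Atchoum cells. A +6 change can leave splicing partly functional, so the macrophage blank may not transfer. Atchoum fibroblasts contain GCN2 with or without UV. That evidence is only qualitative, so your blot must settle the matter for astrocytes.

1. Check which splice products would retain your epitope. An in-frame skip costs about 0.11 kDa per codon and may be invisible at 190 kDa.
2. Lyse all three genotypes, fed and starved, directly in denaturing buffer, and load them together.
3. Probe duplicate membranes for phosphorylated and total protein. A missing phospho signal does not prove absence, and antibody left from a first probe can obstruct the second.
4. Call the mutant band residual GCN2 if wild type has it and the deletion lacks it. Suspect cross-reactivity if all three have it.
5. Divide the mutant's loading-normalized intensity by the wild type's to estimate what remains.

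Any remaining protein may or may not work, so use the deletion whenever you need GCN2-free cells.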